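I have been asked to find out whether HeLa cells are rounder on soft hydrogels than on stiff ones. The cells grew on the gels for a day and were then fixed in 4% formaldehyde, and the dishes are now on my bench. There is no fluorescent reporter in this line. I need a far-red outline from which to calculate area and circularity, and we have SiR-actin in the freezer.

Could the stain change the shapes? In living HeLa cells it could, because SiR-actin stabilises filaments and can cause blebs and aggregates, especially with verapamil. For live imaging I would choose the weaker-binding SiR-XActin. These cells, however, were fixed before meeting any probe, so their outlines are already set. SiR-actin suits them well, since it is bright and survives washing. I will stain every dish at 500 nM, wash, image with identical settings and compare circularity, 4π × area / perimeter², between the soft and stiff gels.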